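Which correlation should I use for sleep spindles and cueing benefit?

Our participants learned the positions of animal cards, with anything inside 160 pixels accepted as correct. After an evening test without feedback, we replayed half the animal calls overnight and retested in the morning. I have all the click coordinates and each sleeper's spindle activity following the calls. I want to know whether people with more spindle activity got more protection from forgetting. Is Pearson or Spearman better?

Your definition of benefit probably matters more than the coefficient. Base it on how far each card moved between the evening and morning tests.

With a 160-pixel allowance, people settle on positions that are somewhat off and keep them. An animal call carries no location information, so it plausibly preserves that personal version. Suppose a card sits 120 pixels from its target in the evening and shifts 50 pixels sideways overnight. Its error becomes 130, so you record just 10 pixels of forgetting. Subtracting evening error or using it as a covariate cannot recover the movement, because distances have no direction.

1. Remove likely evening guesses, such as errors more than two standard deviations above that person's mean. Match the remaining cued and uncued cards on evening error.

2. With target (xs, ys), evening click (x1, y1) and morning click (x2, y2), calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Declare drift primary in advance.

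3. Before separating conditions, confirm that mean drift is below mean error for most sleepers. If it is not, the evening offsets may be mostly response noise, and you should use error.

4. Define each person's benefit as mean uncued drift minus mean cued drift, and test these values against zero. Positive values indicate stabilization.

5. Examine wild guessing by fitting a two-dimensional Gaussian around the reference point, mixed with a uniform density of 1/screen area. Pool sleepers if trials are scarce. Call a click remembered when the Gaussian is more probable, and compare cued and uncued rates using each reference point, the evening click and the target.

Then correlate benefit with spindle activity, using Pearson if you expect a roughly linear relationship. Show the error-based version beside it, since holding a position does not make it correct. Evidence that offsets persist is good, but evidence that drift detects cueing better is still thin.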